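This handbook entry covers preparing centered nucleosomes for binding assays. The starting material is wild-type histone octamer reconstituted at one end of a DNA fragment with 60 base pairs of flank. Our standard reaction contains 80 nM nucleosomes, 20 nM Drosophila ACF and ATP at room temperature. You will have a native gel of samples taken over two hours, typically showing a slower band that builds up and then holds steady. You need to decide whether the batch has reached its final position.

1. Check the substrate. Days of sampling and a parallel excess-enzyme reaction are needed when limiting ACF carries a nucleosome with one defective acidic patch slowly past the center. These octamers have two intact patches, so centering is their endpoint.
2. Measure the centered band as a fraction of each lane, which corrects for loading differences.
3. Compare it with a no-ATP sample, which confirms that the shift reflects remodeling.
4. Accept the batch once that fraction levels off. The usual two hours suffice because no return toward an end is expected.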